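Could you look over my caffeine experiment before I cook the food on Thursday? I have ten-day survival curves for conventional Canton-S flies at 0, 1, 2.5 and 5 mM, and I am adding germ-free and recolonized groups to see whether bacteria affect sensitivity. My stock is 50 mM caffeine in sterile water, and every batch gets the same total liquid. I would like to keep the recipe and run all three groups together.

Keep your recipe. Moving to germ-free flies calls for reformulating when the compound comes in DMSO, which at 2.5% can kill them even though conventional flies cope. Your caffeine is dissolved in water, so there is no solvent level to lower and no extra vehicle pilot to run.

Prepare the four doses on Thursday as planned, with replicate vials for every microbial group. The zero-dose food already serves as your control. Measure caffeine's effect against that food within each group, then compare the sizes of those effects across the three groups.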